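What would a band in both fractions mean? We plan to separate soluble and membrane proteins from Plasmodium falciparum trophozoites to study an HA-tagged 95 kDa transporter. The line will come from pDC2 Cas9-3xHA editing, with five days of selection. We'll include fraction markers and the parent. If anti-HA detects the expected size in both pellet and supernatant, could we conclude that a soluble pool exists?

**Best answer:** Your inference assumes that equal size in two samples means the same molecule. A separation by size merges unrelated species of similar bulk, and we tend to give them all the name we had in mind. For example, an antibody fragment isolated from cow plasma can share its sizing-column peak with the cow's own antibody light chains.

In your experiment, the pellet could contain transporter while the supernatant contains something from the editing machinery. You would report a soluble pool that doesn't exist, even with perfect fraction markers.

Specifically, 3xHA-tagged Cas9 can remain expressed after only five days on drug. Besides its band near 168 kDa, it can give one near 95 kDa, thought to be a breakdown product. A blank parental lane excludes neither, and I can't predict which fraction the smaller species enters.

Fractionate a stage-matched control carrying the same Cas9 and no other HA protein, first checking its whole lysate for the 168 kDa band. Run long gels and keep the membranes uncut. A soluble band shared with that control is probably Cas9-derived. Claim a soluble pool only after confirming it with a transporter-specific antibody or in a verified Cas9-free clone.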